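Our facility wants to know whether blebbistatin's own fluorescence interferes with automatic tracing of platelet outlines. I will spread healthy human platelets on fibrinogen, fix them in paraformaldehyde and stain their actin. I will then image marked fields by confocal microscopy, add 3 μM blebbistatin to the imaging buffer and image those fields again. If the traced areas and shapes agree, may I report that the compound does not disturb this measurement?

Yes. Normal shape is misleading when living platelets spread under mild myosin inhibition, which loosens their actin bundles and vinculin clusters without visibly changing their outlines. Your platelets are fixed before they meet the compound, so it has no motor activity or protein recruitment to alter. Any interference would be optical, and your paired images test that directly.

Use the same acquisition and tracing settings for both rounds, and compare area and shape cell by cell. If they agree, report that 3 μM blebbistatin in the buffer does not disturb outline tracing.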